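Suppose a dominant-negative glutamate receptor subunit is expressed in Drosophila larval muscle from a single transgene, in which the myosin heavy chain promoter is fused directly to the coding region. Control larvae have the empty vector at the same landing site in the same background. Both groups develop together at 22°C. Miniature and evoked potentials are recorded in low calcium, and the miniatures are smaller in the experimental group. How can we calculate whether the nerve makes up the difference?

Let one vesicle depolarize the muscle by a on average, and let a stimulus release n vesicles on average. For small responses, quanta add almost linearly, so the evoked potential is E = na. Each junction's quantal content is therefore n = E/a.

Next we need reference values, a₀ and n₀, describing the animal without the altered subunit. Had expression depended on muscle Gal4, these would have to come from driver-only larvae, because the driver can shift both quantities. Here the promoter acts directly and no Gal4 is present. The ordinary empty-vector control supplies both values.

Define m = a/a₀ and q = n/n₀. Dividing the two evoked responses gives E/E₀ = mq. Full compensation means that E equals E₀, and hence q = 1/m. For example, if miniatures fall to 0.8 of control, release must rise 1.25-fold. A q between 1 and 1/m indicates partial compensation, and a q at or below 1 indicates none.

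Estimate both ratios with confidence intervals and interpret them as they stand. Rearing at 22°C is well below the range where heat is known to limit compensation.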